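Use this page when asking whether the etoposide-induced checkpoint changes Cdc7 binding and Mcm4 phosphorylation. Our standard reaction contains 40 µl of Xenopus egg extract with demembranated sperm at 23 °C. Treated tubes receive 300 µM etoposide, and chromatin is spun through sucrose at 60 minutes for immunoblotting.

Etoposide traps topoisomerase II on decondensing sperm, stunting nuclei and lowering bound Cdc7 independently of the checkpoint.

1. Add the drug about 30 minutes after sperm, once nuclei are visible, to protect assembly.
2. Interpret Mcm4 cautiously after time-zero dosing. Cdc7 is normally in excess, so even caffeine-reversible phosphorylation loss probably needs this side effect plus checkpoint-driven dephosphorylation.
3. Compare nuclear size, Cdc7 and Mcm4 under both schedules, with and without 5 mM caffeine, because results elsewhere are mixed.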